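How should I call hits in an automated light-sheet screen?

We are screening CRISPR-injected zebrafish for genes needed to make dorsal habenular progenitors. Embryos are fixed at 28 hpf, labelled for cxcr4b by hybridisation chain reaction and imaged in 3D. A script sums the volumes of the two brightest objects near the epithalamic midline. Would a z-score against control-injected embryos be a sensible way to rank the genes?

Best answer: That ranking would mostly reflect pineal projection neurons, which supply both bright objects at this age. They can survive a knockout that eliminates habenular progenitors. Better optics won't help, because habenular cxcr4b has at best just appeared in a few cells on the left.

Move fixation to roughly 36 hpf, mask the pineal using a nuclear channel, and measure left and right habenular volumes before calculating z-scores. Evidence for the exact hour is thin, so first verify that essentially all controls show signal outside the mask. Validate hits with habenular brn3a at 48 hpf.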